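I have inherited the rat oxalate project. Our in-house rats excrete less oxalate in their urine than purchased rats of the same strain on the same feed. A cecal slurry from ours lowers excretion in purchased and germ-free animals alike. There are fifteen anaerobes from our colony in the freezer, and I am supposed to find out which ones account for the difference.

My first decision is who receives them. Purchased rats are tempting, but the slurry brought its own supporting species. A pure culture could fail in those rats, or in germ-free ones, for want of that support. I will use our own rats after an antibiotic has erased their low excretion, because the helpers may survive or grow back.

I need a pilot, with fecal sequencing, to find a drug that depletes my candidates and leaves part of the community. Oxalate must then stay high off the drug for the length of my assay. If no drug manages that, I will try pools and leave-one-out mixtures in purchased rats.

After withdrawal, each group gets one isolate daily for eight days. Two in-house groups get saline, one never treated and one given only the antibiotic. I will score excretion as (isolate − antibiotic-only) / (untreated − antibiotic-only), so that one means full recovery.

Support for this approach comes from a single mouse trait. I will therefore check that the pooled isolates work in treated rats before trusting any negatives.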